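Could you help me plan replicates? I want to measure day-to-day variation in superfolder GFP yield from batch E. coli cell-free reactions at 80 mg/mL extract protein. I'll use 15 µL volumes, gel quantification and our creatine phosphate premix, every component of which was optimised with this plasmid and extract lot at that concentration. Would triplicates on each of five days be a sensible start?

With a mixture so far from ordinary strength, I first ask where its recipe came from, because settings that are best in one regime can be poor in another. A premix borrowed from dilute reactions supplies too little nucleoside triphosphate (NTP) for extract this dense. Yield can fall by about 80%, and you would be measuring the scatter of a badly impaired reaction.

But that requires a recipe carried over from a different concentration, and yours was tuned where you'll use it. Concentrated extract typically wants two to three times the usual NTPs, and your optimisation has already accounted for that upward shift. Keep the premix as it is, assemble three independent reactions on each of the five days, and estimate variation within and between days as usual.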